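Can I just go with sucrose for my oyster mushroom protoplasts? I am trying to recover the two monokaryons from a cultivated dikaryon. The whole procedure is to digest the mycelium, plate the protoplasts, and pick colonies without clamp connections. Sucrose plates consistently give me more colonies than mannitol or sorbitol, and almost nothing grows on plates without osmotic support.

Yes, use sucrose. Choosing a sugar by regeneration becomes risky when you carry that choice into the buffer and PEG used for transformation, where the best sugar for regrowth may give hardly any transformants. Your procedure has no DNA delivery step, so regeneration is exactly the outcome you need. Track it as 100 × (colonies with osmoticum − colonies without) / protoplasts plated. Plate thinly, keep the late colonies because monokaryons often grow slowly, and check for clamps as planned.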